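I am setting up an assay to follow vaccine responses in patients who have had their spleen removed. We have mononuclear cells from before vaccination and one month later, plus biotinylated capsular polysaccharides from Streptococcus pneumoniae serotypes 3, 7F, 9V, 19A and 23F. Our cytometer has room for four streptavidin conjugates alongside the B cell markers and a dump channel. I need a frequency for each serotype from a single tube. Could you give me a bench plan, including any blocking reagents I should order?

Ordinary Fc block is all you need to order for blocking. The choice depends on the sugars in the probes. Capsules with terminal α2,3-linked sialic acid, such as those of group B Streptococcus, can attach to some B cells, apparently through Siglecs. That binding gets past dump, decoy and dual-colour gates and calls for anti-Siglec-9. Your five pneumococcal capsules are not sialylated, so the standard procedure applies.

1. Allocate the colours. With n fluorochromes there are n(n−1)/2 pairs, so your four provide six. Use five for the serotypes and leave one vacant.
2. Build each serotype's two colours separately, adding streptavidin gradually until the molar ratio of polysaccharide to streptavidin is 4:1.
3. Quench with 28 µM biotin. Before use, spin at 2,500 × g for five minutes and take the supernatant, leaving aggregates behind.
4. Treat the cells with viability dye and Fc block in PBS for 20 minutes on ice. Wash in PBS containing 0.5% BSA and 2 mM EDTA.
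5. Add the surface antibodies for 20 minutes on ice, and wash again.
6. Remove an aliquot as a no-multimer control. Incubate the remainder with probes at about 5 µg/mL for 30 minutes on ice, then wash and acquire.
7. Among live, dump-negative B cells, count those showing an assigned pair and no other probe colour. Divide by total B cells to obtain each frequency, and record cross-reactive cells separately.

Validate the reagents before using patient material. Beads coated with serotype-specific antiserum should pick up only the corresponding probe. Pre-incubating cells with one unmodified polysaccharide, initially at 100 µg/mL for 30 minutes, should reduce only that serotype's population.

Finally, estimate your detection limit from the vacant pair. Roughly one per 100,000 B cells is achievable if you acquire enough cells. You can then compare the two visits directly.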